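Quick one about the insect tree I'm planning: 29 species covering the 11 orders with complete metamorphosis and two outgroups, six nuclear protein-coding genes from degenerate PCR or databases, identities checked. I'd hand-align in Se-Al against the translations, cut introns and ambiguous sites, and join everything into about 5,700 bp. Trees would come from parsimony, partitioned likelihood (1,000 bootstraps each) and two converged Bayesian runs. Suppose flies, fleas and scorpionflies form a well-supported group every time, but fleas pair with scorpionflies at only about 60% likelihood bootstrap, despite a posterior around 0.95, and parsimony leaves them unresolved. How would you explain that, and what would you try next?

The telling detail is the 60% bootstrap beside a posterior of 0.95. That combination is typical of a short internal branch supported by few sites. Resampling easily loses those sites, while Bayesian analysis can turn a small likelihood advantage into a high posterior. Parsimony's lack of resolution fits the same picture.

Could the hand alignment be supplying false similarities? You would have aligned against translations and removed introns and ambiguous sites, so little doubtful alignment should remain. Third positions are still included and are probably largely saturated at this depth, which adds noise, particularly for parsimony. But your methods aren't supporting rival groupings, and weak signal is enough to explain the pattern. I'd report flies, fleas and scorpionflies as a well-supported group, with the flea and scorpionfly pairing as tentative, quoting both values.

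Next, I'd rerun with first and second positions only, and with amino acids, then compare the three possible resolutions using an approximately unbiased test and gene-by-gene likelihoods. That will show whether the modest preference is spread across the data or rests on one gene or site class. The real gain will come from many more loci and better sampling around that branch. Include snow scorpionflies (Boreidae) and Nannochoristidae if you lack them, because fleas may belong within the scorpionflies, and add divergent flea lineages to break up their long branch.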